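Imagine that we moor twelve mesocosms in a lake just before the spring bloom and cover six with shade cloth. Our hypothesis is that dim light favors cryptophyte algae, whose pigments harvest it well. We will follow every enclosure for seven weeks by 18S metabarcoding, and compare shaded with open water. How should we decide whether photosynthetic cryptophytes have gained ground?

Most people would delete CRY1 and Goniomonas and call the other cryptophyte reads algae, but a genus name doesn't demonstrate a plastid. Spring water can contain few pigmented cryptophytes and many plastid-free cells that bind cryptophyte probes, largely outside CRY1. Whether or not those cells enter our reads, we can count the algae directly.

So preserve each sample in Lugol's and count plastid-bearing cryptophytes. In both treatments, compare counts with filtered reads across the bloom, as proportions of corresponding taxa and sizes. We will judge shading by the counts, admitting reads only where they agree.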